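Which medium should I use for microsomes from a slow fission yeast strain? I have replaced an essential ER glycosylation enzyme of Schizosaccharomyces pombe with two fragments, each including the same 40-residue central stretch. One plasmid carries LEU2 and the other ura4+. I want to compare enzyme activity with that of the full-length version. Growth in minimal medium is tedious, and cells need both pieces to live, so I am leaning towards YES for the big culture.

Use EMM without leucine or uracil for every plate, starter and large culture. Your cells need the enzyme's activity, and they could also get it by recombining the shared stretch into a complete gene. In YES, those cells could shed the spare plasmid and outgrow the rest, making your microsomes look misleadingly normal. Even one unselected night may matter.

Measure the doubling time in selective EMM at 30°C and allow that time × log2(target OD/starting OD) per stage. Harvest during logarithmic growth, and make up any shortfall with extra volume. Give the full-length control both markers and grow it identically.

Before assaying, blot each batch beside the control with antibodies covering both fragments. Reject batches containing intact enzyme, because a recombinant that keeps both markers will survive selection. A sudden improvement in growth is another warning.

This advice rests on limited experience in budding yeast, with recombination the presumed cause. To check it in your strain, blot a small YES culture alongside a selective one.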